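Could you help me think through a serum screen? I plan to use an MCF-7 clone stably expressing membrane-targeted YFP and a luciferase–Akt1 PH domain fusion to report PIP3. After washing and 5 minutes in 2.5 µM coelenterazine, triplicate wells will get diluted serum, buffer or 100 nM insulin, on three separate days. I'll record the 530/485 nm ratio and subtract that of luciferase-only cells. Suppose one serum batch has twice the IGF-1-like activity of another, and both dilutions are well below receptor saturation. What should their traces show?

Receptor activation raises membrane PIP3, recruiting the luciferase–PH fusion towards YFP and increasing the 530/485 ratio. Below saturation, more IGF-1-like activity should recruit more sensor.

The sensor could compete with endogenous Akt for PIP3 or disturb the membrane. However, it reports a step upstream of Akt, and both batches meet the same clone with the same sensor load. Buffering or altered feedback could change the size and speed of both responses, but erasing their difference would require a nearly saturated or unresponsive sensor. That is unlikely with weak stimulation, and a clearly larger insulin response would confirm headroom.

Serum colour or albumin-driven coelenterazine glow could also shift the ratio. Both should be small in diluted serum relative to the luciferase signal, and luciferase-only cells given matching serum will largely correct for them.

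Both traces should therefore rise above buffer within minutes, with the more active batch climbing more steeply and reaching a higher plateau, normally below that of 100 nM insulin. Its increase over buffer should be roughly double if the response is near linear, although the raw ratio will not double. The stronger batch diluted a further twofold should approximately match the weaker one.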